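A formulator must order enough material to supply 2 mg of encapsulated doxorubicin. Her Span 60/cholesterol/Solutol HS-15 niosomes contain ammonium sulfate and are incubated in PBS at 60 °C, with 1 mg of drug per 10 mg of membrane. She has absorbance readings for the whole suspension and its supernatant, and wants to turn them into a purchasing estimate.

Spinning removes vesicle-associated drug, so the entrapped fraction is E = 1 − supernatant concentration/total concentration. She therefore needs 2/E mg of drug and 20/E mg of membrane, before handling losses.

However, E depends on two conditions she should fix first.

Drug accumulates because the acidic core protonates and traps it. Heat apparently dissipates that gradient in these niosomes, which admit drug without warming. Room temperature therefore loads better than 60 °C.

Entry requires uncharged drug, whose fraction is approximately 1/(1 + 10^(8.2 − pH)). This gives 0.14 at pH 7.4 and 0.86 at pH 9, probably explaining why alkaline Tris roughly doubles entrapment over PBS.

She should exchange into 0.1 M Tris, pH 9.0, promptly load for about an hour at room temperature in darkness, and remeasure. An E near 0.6 implies 3.3 mg of drug and 33 mg of membrane.

Because supporting data are sparse, she should confirm E before ordering. A vesicle-free spin checks for precipitation, while vesicles with Tris on both sides reveal the uptake that needs no gradient.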